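A disease severity scale is meant to show how well a plant is protected. Yet a transferred resistance gene can sharply reduce virus and yellowing while the leaves curl as before. Curling keeps the combined score high, so each symptom needs its own score.

A regression across a session of reaching movements is meant to show how strongly people correct their errors. Early trials, spent learning the task, dominate the fit and drag the rate down, so the settled trials need fitting alone. In both cases, one number blends the behaviour of interest with something that behaves differently.

**Exercise.**

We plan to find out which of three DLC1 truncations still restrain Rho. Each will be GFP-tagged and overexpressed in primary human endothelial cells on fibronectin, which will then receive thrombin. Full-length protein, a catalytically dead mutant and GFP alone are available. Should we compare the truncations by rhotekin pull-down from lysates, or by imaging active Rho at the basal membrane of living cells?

**Solution.** The first option sums over every location in the cell, although the regulator may affect only one. Whenever unaffected material enters a total, a large change in one part shrinks towards nothing. Basal Rho corresponds to the yellowing, or the settled trials, and the remaining Rho to the curling, or the early trials. A working truncation could therefore be classed as inactive. Unlike a series of trials, a lysate can't be sorted afterwards, so the separation must happen during measurement.

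Choose imaging. In these cells, DLC1 can block thrombin-induced basal Rho activation without lowering total RhoA-GTP. Coexpress dT-2xrGBD, a sensor that moves to endogenous active Rho, and isolate the basal plane by total internal reflection fluorescence (TIRF) microscopy. Image every 10 seconds, from 3 minutes before thrombin to 12 minutes after. Divide each footprint's background-subtracted intensity by its prestimulus mean, and compare at 2 minutes across at least three experiments. Count a truncation as active if it flattens the trace while GFP and dead-mutant cells rise.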